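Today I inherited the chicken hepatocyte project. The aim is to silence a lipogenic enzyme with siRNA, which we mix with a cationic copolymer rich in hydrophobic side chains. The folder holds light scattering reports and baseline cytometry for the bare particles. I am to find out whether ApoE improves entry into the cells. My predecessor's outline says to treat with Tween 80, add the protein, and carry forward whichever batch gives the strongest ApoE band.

These particles form by charge attraction and have no solid core. Tween 80 is polysorbate 80, and that precoat belongs to solid nanoparticles. On polyplexes it can bring uptake down to that of naked siRNA while increasing ApoE binding, so the strongest band could lead me to my worst batch. Normal light scattering would not protect me either.

I will therefore skip the Tween. I'll give polymer and siRNA 30 minutes in 10 mM HEPES, pH 7.2, then an hour at room temperature with 12.5 µg/mL ApoE. That concentration needs titrating. Each well of a 24-well plate gets 50 pmol labelled siRNA for 24 hours without serum, with bare particles at equal volume and naked siRNA alongside.

Hydrophobic polymers cling to cells, so I must quench with trypan blue before cytometry. Uptake and silencing will pick the winner.

Our copolymer should gain more from ApoE than PEI would, though I cannot assume that in bird liver cells. I'll also try competition with receptor-associated protein before crediting a receptor.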